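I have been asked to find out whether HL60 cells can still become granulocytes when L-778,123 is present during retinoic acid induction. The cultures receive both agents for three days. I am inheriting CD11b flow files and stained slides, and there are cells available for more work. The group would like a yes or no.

I cannot settle this from those files. The inhibitor keeps surface CD11b low and nuclei round even while cells differentiate, so both assays could give me the same wrong answer. I need Day 3 RT-qPCR for ITGAM, ITGB2 and JAML. If these follow the retinoic acid control, well above untreated and inhibitor-only cells, the program is running. I will confirm by washing out both agents after 24 hours, using 5 µM retinoic acid. Surface markers and respiratory burst should then emerge without lobulation. I will report a block only if viable cells also fail to induce the mRNAs.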